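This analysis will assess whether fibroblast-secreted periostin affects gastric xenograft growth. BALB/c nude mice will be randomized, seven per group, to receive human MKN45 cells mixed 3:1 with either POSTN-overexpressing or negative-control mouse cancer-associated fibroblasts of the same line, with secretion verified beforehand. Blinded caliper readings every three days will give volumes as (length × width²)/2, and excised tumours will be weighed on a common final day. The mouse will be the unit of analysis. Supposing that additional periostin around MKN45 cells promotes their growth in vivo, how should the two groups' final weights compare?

I start with what differs between the groups. Both receive the same cancer cells and the same fibroblast line at the same ratio, so the intended difference is the extra periostin, whose secretion has been verified.

I do wonder whether pairing mouse fibroblasts with human cells could distort the result, because some ligands work poorly across species. But that mismatch is present in both groups, as is the mouse stroma that enters any xenograft. To create a false difference, it would have to interact specifically with POSTN overexpression. To erase a real one, it would have to leave the periostin largely unable to act. Periostin is well conserved between mouse and human, as are the integrins it binds, so neither seems likely. The mismatch limits how far I would extrapolate to patients, but it shouldn't change the direction here.

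I also wonder whether the injected fibroblasts will last, since host stroma often replaces them over a few weeks. They would have to disappear almost immediately to deliver no extra periostin. They begin intimately mixed with the cancer cells, periostin is retained in the matrix, and an early growth advantage can carry through to the final weight. Their loss could therefore narrow the gap, but I wouldn't expect it to reverse it.

Under the stated supposition, I expect the tumours containing POSTN-overexpressing fibroblasts to be heavier on average on the common final day, with caliper volumes diverging in the same direction. The size of the difference can't be predicted from these details, and individual weights may overlap with seven mice per group. Such a result would support the conclusion that increased fibroblast periostin promotes MKN45 xenograft growth, whether it acts directly on the cancer cells or through the surrounding stroma.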